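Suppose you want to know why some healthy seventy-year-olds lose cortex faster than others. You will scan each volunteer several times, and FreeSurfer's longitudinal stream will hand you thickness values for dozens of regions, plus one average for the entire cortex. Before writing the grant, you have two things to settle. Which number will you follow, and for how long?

Most of you will want the average, hoping that errors cancel and you can finish early. Yet its change is measured only about as reliably as a typical region's, perhaps a touch better. The likely reason is that averaging smooths away true differences in people's slopes too.

Write this down: reliability equals S divided by the quantity S plus E over T. S is the variance of people's yearly percentage slopes. Take it from similar cohorts with four or more scans across more than four years, adjusted for age, sex, cohort and scanner. E is half the variance of percentage differences between scans repeated on different days. For T, center your scan times in years, square them and add.

Notice that squaring. Double the duration and you quarter the error term. That is why you should expect reliability near a quarter after two years, a half after four, and 0.7 to 0.8 after six to eight.

So follow the anatomy your hypothesis names, calculate its reliability, and ask the funder for six to eight years.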